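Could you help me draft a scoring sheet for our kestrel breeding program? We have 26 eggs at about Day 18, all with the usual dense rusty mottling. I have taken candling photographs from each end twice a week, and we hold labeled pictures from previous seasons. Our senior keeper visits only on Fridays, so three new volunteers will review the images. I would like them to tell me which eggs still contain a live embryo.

A quick sheet requiring visible vessels could condemn healthy embryos, because mottling can conceal their circulation. Build yours around the bright air space in the blunt-end view. A crisp, smooth edge suggests life, while a hazy edge suggests death or infertility. Mark bad photographs unreadable, and state that unseen vessels do not mean death.

The evidence is limited to another species, so first try the sheet blind on your labeled pictures, confirming that eggs which hatched had crisp edges by Day 18. Discard nothing until your keeper has recandled it.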